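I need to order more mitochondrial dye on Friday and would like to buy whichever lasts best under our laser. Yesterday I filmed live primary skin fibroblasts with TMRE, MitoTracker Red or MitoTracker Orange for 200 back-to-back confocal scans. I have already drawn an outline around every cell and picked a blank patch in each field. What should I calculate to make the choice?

Base the purchase on signal remaining inside mitochondria. During illumination, dye can migrate to the endoplasmic reticulum and stay fluorescent, so your cell outlines alone could favor the leakiest product.

Generate a new automatic mitochondrial mask for each scan, making sure it retains dim mitochondria without capturing reticulum. Calculate the masked mean minus your blank, divided by that difference in scan one. Overlay the corresponding whole-cell trace; if it sits higher, suspect leakage. Prefer the dye whose mitochondrial trace stays above 80% longest, after separately checking stray staining and swelling.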